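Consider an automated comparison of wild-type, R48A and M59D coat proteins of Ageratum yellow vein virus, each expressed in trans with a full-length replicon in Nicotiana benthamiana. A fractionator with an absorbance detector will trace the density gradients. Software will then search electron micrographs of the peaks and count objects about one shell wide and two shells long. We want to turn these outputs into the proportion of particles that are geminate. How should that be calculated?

The obvious calculation divides two-shell objects by all particles and cites a matching absorbance peak as support. It overstates the answer, because these mutants band like wild type and make abundant doubles, or adjacent isometric shells, with no detectable geminates. Wild type makes many doubles here too.

Start from what a sample contains. Let it hold S single shells, D doubles and G geminates. The quantity we want is G/(S + D + G).

Buoyant density depends mainly on the proportions of protein and nucleic acid. Particles of similar composition therefore band together whatever their shape, and the trace cannot separate D from G.

The software selects by outline, and both kinds of pair are about two shells long. It returns P = D + G. A large P is thus entirely compatible with G = 0. Nor can a correction factor be borrowed from wild type, since the mutation changes the very ratio of G to D.

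We need an observation that belongs to G alone. That is the straight, full-width line dividing the halves of a geminate, and it leads to this procedure.

1. Prepare all three samples identically and dialyse their peak fractions.
2. Place 10 μL on glow-discharged formvar/carbon grids for 5 minutes.
3. Wash three times on water, 15–20 seconds per wash, and apply 2% uranyl acetate for 15 seconds. Blot and air dry.
4. Image closely enough to see the junctions, and code the files.
5. Let the software locate pairs, then inspect them by eye. Assign those with the line to G and the rest to D, and count S in the same fields.
6. Calculate G/(S + D + G) before decoding.

Expect a positive value for wild type and no detectable geminates for either mutant. Report these junction-based proportions in place of the software's pair fraction, and class both mutants as interface-defective on that result.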